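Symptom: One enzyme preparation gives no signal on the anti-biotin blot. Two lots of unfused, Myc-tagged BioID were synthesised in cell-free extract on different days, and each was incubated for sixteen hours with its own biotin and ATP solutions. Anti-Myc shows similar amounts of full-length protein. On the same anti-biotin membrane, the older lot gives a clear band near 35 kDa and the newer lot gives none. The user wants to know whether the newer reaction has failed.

A missing band at the enzyme's size is uninformative when the enzyme is unfused AirID, which lacks that band even when it works. These reactions contain BioID, which does biotinylate itself over sixteen hours, so take the result at face value. The newer reaction has failed. The tag signal excludes poor expression, and the older lot shows that detection worked.

Repeat both incubations with the same fresh biotin and ATP. If the band returns, discard the suspect solutions. If only the newer lot stays blank, check its template and remake it.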